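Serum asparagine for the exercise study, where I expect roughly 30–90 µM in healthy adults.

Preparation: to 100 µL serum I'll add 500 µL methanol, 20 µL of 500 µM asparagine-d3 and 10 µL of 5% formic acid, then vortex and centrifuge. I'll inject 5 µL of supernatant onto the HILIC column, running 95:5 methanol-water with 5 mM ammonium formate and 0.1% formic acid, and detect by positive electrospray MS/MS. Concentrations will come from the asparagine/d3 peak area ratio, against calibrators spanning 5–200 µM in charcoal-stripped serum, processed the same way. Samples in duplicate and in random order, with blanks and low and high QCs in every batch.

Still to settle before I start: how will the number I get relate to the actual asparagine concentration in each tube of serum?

I picture an asparagine molecule sitting free in serum. Methanol arrives, the proteins precipitate and enzyme activity largely stops. Its d3 counterpart joins before the spin, at the equivalent of 100 µM in serum, so they share subsequent losses. Could it deamidate while waiting for injection? It sits in about 80% methanol with under 0.1% formic acid, whereas appreciable hydrolysis needs heat, much harsher pH or asparaginase. I expect it to reach the column intact.

In this methanol-rich eluent it may emerge early, alongside salts and lipids that compete for charge. Suppression could be substantial, but to distort my ratio it must affect the two forms differently. Three carbon-bound deuteriums barely shift retention, so both enter essentially the same droplets. Even halving both signals would leave the ratio intact and ample sensitivity at 30–90 µM. That also covers matrix differences between stripped and native serum.

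So I expect my number to match the actual free asparagine concentration in each tube, within ordinary assay error of roughly 5–10%. The calibrators undergo the same 6.3-fold dilution and receive the same internal standard, so I can read serum concentration directly from the curve, with no dilution or recovery correction.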